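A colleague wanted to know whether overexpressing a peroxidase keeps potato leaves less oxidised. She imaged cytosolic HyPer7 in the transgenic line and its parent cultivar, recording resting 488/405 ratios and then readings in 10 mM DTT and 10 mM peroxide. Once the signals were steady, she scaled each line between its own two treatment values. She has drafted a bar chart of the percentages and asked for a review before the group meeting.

This chart could credit the transgene with protection that comes entirely from calibration. In peroxidase-overexpressing tissue, DTT can oxidise HyPer7, probably because reductive stress provokes peroxide production. An inflated minimum then pushes the percentage down, and a steady signal does not rule this out. The behaviour is known from Nicotiana benthamiana and needs checking in potato.

She should infiltrate both lines with DTT or mock solution and image at three minutes, rejecting DTT wherever it does not lower the ratio. She should also test cytosol-targeted ascorbate peroxidase against a control lacking that construct. Whichever single treatment reproducibly lowers the ratio most supplies Rmin. The two must not be combined.

For Rmax, she should read 10 mM peroxide at three minutes without added ascorbate peroxidase, confirming saturation with a 0.1–10 mM series. Her index is then 100 × (R − Rmin)/(Rmax − Rmin).

If the transgenic line has no valid minimum, both lines should use parental endpoints, labelled as wild-type-referenced. Her transgene may suppress the maximum, however. If maxima differ, she should plot ratios relative to parental mock.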